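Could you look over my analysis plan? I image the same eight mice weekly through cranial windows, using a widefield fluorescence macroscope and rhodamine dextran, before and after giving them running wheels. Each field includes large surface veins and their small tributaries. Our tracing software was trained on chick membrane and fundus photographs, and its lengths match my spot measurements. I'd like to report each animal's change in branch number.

A quick before-and-after comparison could report widened veins as new branches. Such software can draw a mesh inside one thick vessel and count forks repeatedly, multiplying junctions while length stays right. This is unconfirmed for your setup, so test it.

At each time point, hand-mark junctions around the widest veins before viewing the overlay, keeping one rule for capillaries. Then zoom in, expecting one centerline per vein and one marker per fork. Calculate automated/manual for those regions. If false junctions are common or the ratio shifts between weeks, count by hand.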